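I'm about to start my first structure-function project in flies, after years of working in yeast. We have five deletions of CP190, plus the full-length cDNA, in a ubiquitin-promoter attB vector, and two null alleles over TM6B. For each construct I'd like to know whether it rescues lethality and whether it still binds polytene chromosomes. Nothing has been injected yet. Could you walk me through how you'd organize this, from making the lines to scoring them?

Put all six constructs into one second chromosome site, such as attP40, because Cp190 is on the third. Allow four to five months.

1. Sequence the plasmids, ensuring a shared tag, and order phiC31 injections.
2. Keep two verified lines each.
3. Using double balancers, build transgene/CyO; null1/TM6B and cross to null2/TM6B. Combining alleles avoids homozygous background lethals.
4. Score about 300 adults across three crosses at 25°C. Full rescue makes one third of straight-winged flies non-Humeral. Curly siblings provide the no-transgene control.
5. Stain polytenes from non-Tubby larvae raised at 18°C, using GFP-marked CyO to identify carriers. Nulls generally reach pupation, so nonrescuing constructs remain testable.
6. Confirm key binding results at 25°C. Ubiquitin-promoter transgenes can give more protein at 18°C, which could mask weak binding. Blot glands from both temperatures to see whether yours do.

Compare everything with full length, and check expression by western before calling any deletion nonfunctional.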